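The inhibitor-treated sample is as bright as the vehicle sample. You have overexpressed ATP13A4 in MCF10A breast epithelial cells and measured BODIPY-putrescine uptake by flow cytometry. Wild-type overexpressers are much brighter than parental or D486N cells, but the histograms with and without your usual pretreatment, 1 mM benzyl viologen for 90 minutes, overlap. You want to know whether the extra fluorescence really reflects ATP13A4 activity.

The likely cause is the choice of blocker. The excess over catalytically dead D486N already indicates transporter-dependent uptake. Benzyl viologen can fail in these overexpressers despite working on native uptake in breast cancer cells, possibly because it targets an upstream step that varies between cell types. That explanation remains unproven.

To fix the control, switch to methylglyoxal bis(guanylhydrazone) (MGBG), which competes with polyamines for entry. Expose all three lines to 10 µM MGBG or vehicle for 30 minutes, using heat-inactivated serum without aminoguanidine. Add 1 µM BODIPY-putrescine, wait two hours, wash and read. With background removed, the blocked fraction equals 1 − (wild-type MGBG − mutant MGBG)/(wild-type vehicle − mutant vehicle).

The wild-type histogram should shift down while the controls stay put. Some residual uptake is possible. Raise the dose only while monitoring survival, as these cells are sensitized to MGBG.

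This remedy is not ATP13A4-specific and has not been established across cell backgrounds, so compare both blockers again if you change lines.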